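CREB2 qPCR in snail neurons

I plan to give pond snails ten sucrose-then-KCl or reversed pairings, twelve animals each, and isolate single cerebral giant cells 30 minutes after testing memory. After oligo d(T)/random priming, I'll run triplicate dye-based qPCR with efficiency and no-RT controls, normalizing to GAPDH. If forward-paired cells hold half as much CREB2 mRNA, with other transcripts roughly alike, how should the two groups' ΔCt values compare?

The detail to notice is that each sample is a single cell, divided among several wells. A transcription factor message may then supply few copies per reaction, so random sampling adds scatter, and the dye will report primer dimers along with the real product.

For this to change the comparison, CREB2 would have to be near the detection limit. The cerebral giant cell is exceptionally large and rich in RNA, and your efficiency series and melt curves will show whether the samples lie in the quantitative range. Even at an illustrative 50 copies per well, sampling contributes only roughly 0.2 cycle of scatter, which shrinks further across triplicates and twelve animals. Differences in cell size and RNA recovery largely cancel against GAPDH, which is stable under your assumption.

With ΔCt defined as Ct(CREB2) minus Ct(GAPDH), the forward-paired group should therefore have a mean ΔCt about one cycle higher than the reversed group. Half as much template needs one extra doubling to reach threshold, while GAPDH stays put. If reversed-paired cells gave a ΔCt of 8, for example, forward-paired cells would give about 9.

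That is a ΔΔCt of +1 and a relative expression of 0.5. At 90% efficiency, the gap would be about 1.08 cycles. Average the triplicates first and compare the twelve animals in each group, expecting some overlap between individuals.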